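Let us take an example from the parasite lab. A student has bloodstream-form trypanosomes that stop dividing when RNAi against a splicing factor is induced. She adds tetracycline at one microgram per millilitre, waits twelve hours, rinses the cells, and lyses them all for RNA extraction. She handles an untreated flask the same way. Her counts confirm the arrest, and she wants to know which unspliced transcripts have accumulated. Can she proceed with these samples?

Yes, she can. You would worry about that generous dose if she were returning rinsed cells to culture to watch them recover, because lingering drug might keep the gene silenced. Then you would reach for doxycycline and titrate around 300 picograms per millilitre to find the least that arrests fully. But notice where her cells go after the rinse. They go into lysis buffer, so the RNAi never needs to switch off. Standard induction suits her question. She should confirm depletion of the target and compare the treated and untreated RNA as planned.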